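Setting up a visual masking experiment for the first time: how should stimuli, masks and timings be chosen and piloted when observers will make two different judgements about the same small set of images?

Choose images in which the two judgements are fully crossed, such as animal or object facing left or right, so that neither answer predicts the other. Aim for at least four pictures per category, each mirrored, in greyscale, about 4 to 6 degrees wide and matched for mean luminance and contrast. Check that no simple cue, such as overall darkness, gives away either answer.

Use pattern masks made from scrambled fragments of the whole set, larger than the targets and changed every trial. Metacontrast masks are better for simple shapes with a common outline.

Start with 500 ms of fixation, a 17 or 33 ms target and a 200 ms mask, with onset delays of about 33, 50, 67, 100 and 150 ms. Program in whole frames, ideally at 120 Hz, and verify with a photodiode. Keep each picture's settings identical across tasks, with one judgement per block and counterbalanced order. Ask both on each trial only if you need to relate them trial by trial.

Pilot five or six people, first unmasked, expecting at least 95%. Next run a masked present/absent block, half blanks, and compare each picture's d-prime at intermediate delays. If the hardest to see share an answer, seeing nothing can become a clue that inflates that judgement. Adjust individual contrasts or replace pictures until detection is similar, retesting to confirm.

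Then run about 40 trials per delay per task. Adjust mask contrast until both tasks span near chance to near ceiling at common delays, using separate staircases only if you need matched accuracy rather than a comparison of the tasks. Give plenty of practice, since small sets are learned quickly, keep a detection block and 10% unmasked catch trials, and always inspect accuracy picture by picture.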